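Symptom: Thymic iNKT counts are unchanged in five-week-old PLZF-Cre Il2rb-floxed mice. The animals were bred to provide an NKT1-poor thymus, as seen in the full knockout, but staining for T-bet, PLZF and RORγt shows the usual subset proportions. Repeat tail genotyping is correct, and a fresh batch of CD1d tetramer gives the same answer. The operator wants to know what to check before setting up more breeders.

Likely cause: The cells are maturing with CD122 still on their surface. Although the driver turns on early, recombination accumulates slowly, some cells escape, and receptor outlasts the gene. Normal counts are the expected outcome of this cross.

Checks:

1. Determine the deleted fraction separately at stages 0, 1, 2 and 3, by an allele-linked reporter or by genotyping sorted cells. A rise suggests continuing, tolerated excision, whereas a fall suggests that escapees have an advantage.
2. Most importantly, measure CD122 fluorescence on deleted cells at every stage. The proportion left is (deleted − background) / (stage-matched control − background).
3. Stain Bcl-2 to look for a downstream effect. It can drop substantially without any loss of cells.

Remedy: If you need the receptor absent throughout development, use germline knockouts aged four to six weeks, when autoimmunity is less of a confounder. CD4-Cre acts earlier than PLZF-Cre, but it requires the same checks and also affects regulatory T cells. Do not report the present result as evidence that CD122 is unnecessary.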